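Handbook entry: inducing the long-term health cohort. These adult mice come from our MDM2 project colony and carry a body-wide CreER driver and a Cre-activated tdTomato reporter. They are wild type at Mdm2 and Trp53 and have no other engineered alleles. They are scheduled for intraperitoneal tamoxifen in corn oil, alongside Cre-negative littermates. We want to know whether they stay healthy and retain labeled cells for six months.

1. Check what recombination will switch on. An allele that leaves p53 primed for activation, such as E3-dead MDM2, can turn intraperitoneal tamoxifen in oil into a cause of severe gut injury. Controls stay well, so a survivable genotype looks lethal, and such mice should be dosed subcutaneously. This cohort gains only a fluorescent protein and regulates p53 normally, so that concern does not apply.

2. Give the intraperitoneal course in the approved animal protocol. It is appropriate for an ordinary reporter line, and a route comparison would use animals needlessly.

3. Dose the Cre-negative littermates identically. They show what tamoxifen, oil and handling do without Cre activity.

4. Weigh daily during dosing and the following week, applying the usual humane endpoints. Any line can suffer a misplaced injection or drug side effects.

5. Score labeling shortly after induction and at six months. The early value is the baseline for judging retention.

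6. Record hernias separately. Tamoxifen-treated males can develop them after about two months whatever their genotype.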